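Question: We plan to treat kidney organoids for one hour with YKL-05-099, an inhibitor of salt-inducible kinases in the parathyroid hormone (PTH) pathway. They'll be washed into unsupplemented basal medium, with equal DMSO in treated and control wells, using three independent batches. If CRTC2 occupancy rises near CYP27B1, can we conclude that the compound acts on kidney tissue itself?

Best answer: Solvent effects come to mind first, but your DMSO is matched. A single inhibitor can also mislead by stirring up another process that drives the same readout. In mice, this one can increase circulating PTH, probably producing the enhancer phospho-CREB rise that isn't seen with the unrelated SK-124. Results differ by lab, so animal users should check with hormone time courses and both drugs.

That detour needs a source of PTH. Your wells hold kidney organoids in basal medium, with no parathyroid tissue to secrete any, so it can't operate.

A consistent increase would therefore support an action on the kidney tissue itself. Go ahead with drug versus vehicle, and compare normalised occupancy within each batch.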